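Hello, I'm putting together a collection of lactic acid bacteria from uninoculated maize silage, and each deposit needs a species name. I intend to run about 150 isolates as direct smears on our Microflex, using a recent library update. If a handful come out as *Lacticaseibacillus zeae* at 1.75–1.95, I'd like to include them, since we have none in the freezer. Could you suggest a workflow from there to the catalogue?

Freeze that handful, but leave the species field open. In probiotic supplements tested by direct spotting with the stock Biotyper 3.1.66 library, some *L. rhamnosus* isolates read as *L. zeae* at 1.700–1.999, and their own species fails to make the best matches. Your source and library both fall outside that experience, so regard your calls as unresolved. Cataloguing them as they stand could pass a wrong name to everyone who requests a vial.

Grow each on MRS anaerobically at 37°C for 72 h, digest with lysozyme and mutanolysin, and extract DNA. Begin with the PrI/RhaII PCR under its published conditions, including positive and negative controls. It detects *L. rhamnosus* without amplifying *L. zeae*, a distinction that routine 16S sequencing cannot be trusted to make.

A band, supported by a second species-specific PCR, identifies *L. rhamnosus*. Where amplifiable DNA gives no band, test for *L. casei* and *L. paracasei*, remembering that you may really have *L. zeae*.

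For now, label those vials "*Lacticaseibacillus* sp., identification pending" and book the PrI/RhaII run before releasing them.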